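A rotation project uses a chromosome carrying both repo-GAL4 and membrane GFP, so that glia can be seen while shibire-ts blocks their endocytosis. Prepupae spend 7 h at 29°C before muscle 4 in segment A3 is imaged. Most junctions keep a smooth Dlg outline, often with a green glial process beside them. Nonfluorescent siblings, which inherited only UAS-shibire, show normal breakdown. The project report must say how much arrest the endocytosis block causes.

A junction in a green animal has two routes to arrest. The driver chromosome and background stall it with probability D. If it escapes, shibire stalls it with probability q. The observed proportion is then

E = D + (1 − D)q.

Nonfluorescent siblings lack that chromosome, so they cannot estimate D. Using them as the baseline effectively sets it to zero. Yet repo-GAL4 chromosomes, including GFP recombinants, can arrest roughly half of junctions or more. Most junctions could thus persist even with q = 0. The lingering glia cannot decide the matter, since they accompany driver-induced arrest too.

To obtain D, cross this exact recombinant to the background strain. Run it from the outset beside the experimental and UAS-only crosses, rearing at 18°C and shifting together. A borrowed value will not do, as variation among stocks is poorly known.

Rearranging gives the excess arrest, E − D = (1 − D)q. Report that difference with an interval clustered by animal, substituting the UAS-only proportion if it is higher. A large D squeezes any real effect, so backcross or switch drivers in that case.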